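Choosing an MNase linker for ChEC-seq

When designing micrococcal nuclease (MNase) fusions for chromatin endogenous cleavage sequencing (ChEC-seq), it is tempting to shorten the linker to bring cuts nearer the motif. In budding yeast, shortening a C-terminal linker from 33 to 8 residues leaves the cutting patterns of Abf1 and Reb1 essentially unchanged. Rap1 cuts strongly with the long linker, but expect no detectable cleavage with the short one, a warning that rests on bench experience.

Rap1's C-terminus may lie too far from DNA, but this has not been shown. The short fusion could instead be unstable or faulty, so do not rely on predicted distance to decide which proteins tolerate shortening.

For Reb1, the tagged terminus affects cut position more than linker length does. A C-terminal fusion cuts almost entirely upstream of strong motifs, whereas an N-terminal fusion cuts symmetrically. Switching ends is a workable way to change the pattern, though better resolution is not established.

1. Fuse MNase (residues 83–231) through the standard 33-residue linker, as in pGZ108. Keep its triple FLAG tag, which makes up much of that length.
2. Permeabilise cells with 0.1% digitonin for 5 minutes at 30°C. Start cleavage with 2 mM calcium chloride, and stop aliquots with an equal volume of 400 mM NaCl, 20 mM EDTA, 4 mM EGTA and 1% SDS.
3. Run a short time course alongside a strain expressing free nuclear MNase at least as highly as your factor. Use about 30–40 seconds for strong sites of abundant factors, because signal over background falls later.
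4. Select small DNA fragments and sequence them. Multiply fragment-end counts at each base by genome size divided by mapped fragments, then subtract equally normalised free MNase counts.
5. Average over 100 bp windows centred on oriented motifs to see the cutting pattern. With the long linker, strong Rap1 motifs give three peaks, one central and one on each flank.

Before adopting a short linker, compare DNA from sequence-verified long-linker, short-linker and free MNase strains on a gel, before and 2.5 minutes after calcium. If both fusions smear more than free MNase, either can go forward to sequencing. If only one does, use it. If neither does, check expression, permeabilisation and longer digestion, then try the other terminus.

How this applies to intermediate linker lengths, scarce factors or other organisms is not established. A short linker is fine for Abf1 and Reb1, but claim tighter cuts only after comparing sequenced profiles. For other factors, if you cannot run the gel check, keep the 33-residue linker.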